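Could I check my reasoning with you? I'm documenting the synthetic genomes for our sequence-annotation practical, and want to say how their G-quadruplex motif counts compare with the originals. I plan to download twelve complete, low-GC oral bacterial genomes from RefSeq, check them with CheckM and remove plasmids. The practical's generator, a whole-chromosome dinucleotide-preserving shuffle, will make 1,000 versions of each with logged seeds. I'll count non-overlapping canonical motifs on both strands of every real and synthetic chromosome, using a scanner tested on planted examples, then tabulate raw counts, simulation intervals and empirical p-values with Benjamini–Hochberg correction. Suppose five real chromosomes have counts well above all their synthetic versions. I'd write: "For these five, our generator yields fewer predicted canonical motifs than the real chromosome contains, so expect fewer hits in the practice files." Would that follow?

What your scanner registers is a sequence pattern, typically four runs of at least three guanines separated by short loops. It cannot tell whether that sequence folds or has a function, but your wording says "predicted" and makes neither claim.

The strongest apparent objection is that a whole-chromosome dinucleotide shuffle erases codon structure, repeats, strand bias and local GC-rich patches, and does not preserve the frequency of longer guanine runs. Any of these could give a real chromosome more motifs without any selection for quadruplexes. That would matter if you were inferring biological enrichment. Here, however, they are simply possible reasons why the generator produces fewer hits. Since you are testing the very generator that makes the practice files, a more realistic shuffle would answer a less relevant question.

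A counting artefact also seems unlikely. You apply the same tested scanner, on both strands and with the same overlap rule, to sequences of identical length and base composition. Plasmids are removed before shuffling, so they cannot inflate just one side. A motif spanning the ends of a circular chromosome could be missed, but that would hardly explain a wide gap.

Low-GC genomes may give small counts with many ties, which could make fold changes unstable, but you are reporting raw counts and simulation intervals. With 1,000 shuffles, the smallest one-sided empirical p-value is about 0.001, and five such results among twelve would adjust to about 0.0024. More directly, if a real count lies well above all 1,000 synthetic counts, another file from that generator is very unlikely to reach it. You also restrict the statement to those five chromosomes, so it implies nothing about the other seven or about oral bacteria generally.

Yes, your conclusion would follow, and I would go ahead with both the analysis and the sentence as written. Given the result you describe, I am confident that the risk of misleading your students is very small.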